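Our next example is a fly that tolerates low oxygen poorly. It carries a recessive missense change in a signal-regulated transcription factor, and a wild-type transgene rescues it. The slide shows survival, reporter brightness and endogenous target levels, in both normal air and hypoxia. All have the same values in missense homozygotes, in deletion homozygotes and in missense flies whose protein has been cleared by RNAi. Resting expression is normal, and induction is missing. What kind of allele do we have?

Most of you would start by calling it a loss of function, since it is recessive and the normal gene rescues it. For this fly, that answer is right.

When would it be wrong? Some factors keep their targets off until a signal turns them into activators. A substitution can trap such a protein in the repressing form, and a wild-type copy may mask the damage. You then get recessiveness, rescue and poor survival from a protein that is busily doing harm. It gives itself away because having it is worse than having nothing, and taking it away brings expression back up.

Now look at the slide. Flies with this protein are indistinguishable from flies without it, whether it was removed by deletion or by RNAi. That holds for expression as well as survival, under both conditions. There is no extra activity to explain.

So we write down "loss of function, behaving as a null in these assays." We conclude that the factor is needed to induce these targets in hypoxia, and we move on to ask which promoters it binds.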